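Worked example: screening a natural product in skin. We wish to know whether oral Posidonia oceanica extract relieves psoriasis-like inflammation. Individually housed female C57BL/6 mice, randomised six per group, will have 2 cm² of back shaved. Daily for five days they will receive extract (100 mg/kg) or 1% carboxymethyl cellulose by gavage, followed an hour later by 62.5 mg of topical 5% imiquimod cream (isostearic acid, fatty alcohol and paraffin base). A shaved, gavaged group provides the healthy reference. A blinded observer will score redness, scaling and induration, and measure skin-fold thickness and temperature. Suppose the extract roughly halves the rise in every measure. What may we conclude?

I first ask whether the extract could simply prevent the stimulus from reaching the skin. A topical treatment might dilute the cream or form a barrier, but this one is given orally, and the disease controls receive matching gavage and handling. Mice can ingest cream while grooming, but both groups have that opportunity, and I see no reason for a difference large enough to halve every measure.

I also consider the cream base. Isostearic acid has inflammatory activity of its own, so comparison with shaved skin captures the response to the whole formulation. That would matter if I were claiming specific inhibition of imiquimod's TLR7 signalling. However, the whole cream is what produces this standard psoriasis-like model, and both treated groups receive it equally. Reduced blood flow alone might lower redness and temperature, but would hardly explain equal improvements in scaling and thickness.

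I would conclude that oral extract at 100 mg/kg, given from the start of induction, roughly halves the signs of psoriasis-like inflammation in these mice over five days. That is a sound positive screen. Its mechanism, its ability to reverse established lesions and its value in human psoriasis remain separate questions.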